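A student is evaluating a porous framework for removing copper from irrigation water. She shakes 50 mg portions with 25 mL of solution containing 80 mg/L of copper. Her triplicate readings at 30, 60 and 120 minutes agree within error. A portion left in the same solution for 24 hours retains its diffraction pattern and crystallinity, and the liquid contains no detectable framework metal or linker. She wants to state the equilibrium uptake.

Question 1. First establish whether the solid survives the solution. Does hers, and why does it matter?

It does, since its structure is unchanged and none of its components has leached. Survival matters because a weakly binding solid that transforms, as ZIF-8 can, may shed roughly a fifth to a quarter of its early copper load. Not every laboratory sees this, so check any unstable sorbent by sampling over a full day.

Question 2. Can she treat her steady readings as equilibrium?

Yes, she can. Her concentrations have levelled off, and there is no framework breakdown to drive copper back into the water. The ordinary interpretation holds, and she should apply no downward correction.

Question 3. What should she calculate and report?

She averages the steady concentrations to obtain Cₑ, then multiplies the concentration drop by volume and divides by initial mass. This gives qₑ = (80 − Cₑ) × 0.025/0.050 in mg/g. She reports it with the replicate scatter, dose, starting concentration, pH, temperature and contact time.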